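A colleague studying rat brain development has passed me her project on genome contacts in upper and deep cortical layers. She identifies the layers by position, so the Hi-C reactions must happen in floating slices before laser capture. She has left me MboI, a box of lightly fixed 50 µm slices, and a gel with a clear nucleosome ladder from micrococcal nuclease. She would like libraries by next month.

Her ladder reassures me about fixation, but it cannot tell me whether these slices suit MboI. Micrococcal nuclease readily digests sections that are too thick for the restriction enzyme. I should expect to recut at about 10 µm.

That figure comes from mouse liver under one fixation, so I will check it in rat cortex. I will fix fresh blocks in 1% paraformaldehyde at 17°C for 4 h, quench, and cut at 8, 10, 20 and 50 µm. Every sample will receive cold lysis, 1.2% SDS for an hour at 65°C, Triton, and overnight MboI. I will fill in and ligate a portion of each, then run uncut, cut and ligated DNA side by side. A thickness passes if its DNA shifts well down and then recovers a sharp upper band.

I am tempted to protect such delicate slices by easing off the SDS, but fixation should hold them together, and shorter treatment costs digestion. Most nuclei will be partial, so I will capture twice as many profiles as the cell equivalents we need.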